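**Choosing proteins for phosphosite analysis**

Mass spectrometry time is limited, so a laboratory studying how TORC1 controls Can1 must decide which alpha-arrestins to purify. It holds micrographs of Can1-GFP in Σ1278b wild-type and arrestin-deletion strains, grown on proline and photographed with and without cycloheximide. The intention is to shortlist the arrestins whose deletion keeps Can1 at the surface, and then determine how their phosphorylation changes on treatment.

A shortlist drawn from these images would wrongly exclude Bul1 and Bul2. In proline-grown cells, cycloheximide drives Can1 inward even when both are deleted along with Art1, making all three look irrelevant. The evidence for this route is limited and its mechanism unknown, so check it by running the triple mutant on both proline and ammonium. Base the shortlist on the following experiment.

1. Regrow wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains on 10 mM ammonium sulfate as sole nitrogen source, in minimal medium buffered to pH 6.1. This is the decisive change. A low starting TORC1 activity is unnecessary, as cycloheximide pushes it above the ammonium level.
2. Correct auxotrophies genetically and supply no arginine, lysine or histidine. Transported substrate can put Art1 on the shortlist for the wrong reason.
3. Express Can1-GFP from a galactose-inducible promoter, then allow one hour in 3% glucose for surface delivery.
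4. Apply 50 µg/mL cycloheximide for three hours, keeping untreated controls. Treat another portion with 5 mM arginine to verify that Art1 works.
5. Outline the outer and inner edges of each cell's membrane with concentric ellipses. Calculate mean ring intensity divided by mean interior intensity, and look for deletions that prevent its fall after treatment.
6. Blot samples taken at 30 minutes. Faint ubiquitin conjugates above Can1 should be missing without the responsible adaptors, and Npr1 should show a mobility shift that rapamycin prevents.

Expect this to select Bul1 and Bul2, and purify them from the same medium. Should the phosphosite work require a proline baseline, use ammonium as the stimulus and verify the adaptor requirement in ypt6Δ strains, where recycling cannot mask endocytosis.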